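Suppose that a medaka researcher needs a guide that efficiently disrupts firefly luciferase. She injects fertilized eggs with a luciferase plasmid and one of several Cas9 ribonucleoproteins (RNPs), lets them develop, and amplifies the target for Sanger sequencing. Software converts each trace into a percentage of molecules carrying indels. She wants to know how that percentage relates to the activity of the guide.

Purify the nuclei and amplify from them alone. The reason follows from counting templates.

Let a sample contain N nuclear and C cytoplasmic plasmids, and let the guide edit a fraction e of the nuclear ones. Cutting and repair are mainly nuclear, so assume that the cytoplasmic copies stay unchanged. PCR samples both pools, giving

observed editing = eN/(N + C) = f × e,

where f is the nuclear share. If f were one tenth, purely for illustration, even complete nuclear editing would read as 10%. The true f in whole embryos is unknown, so she cannot simply divide it out.

She must instead bring f toward one by removing C. She should homogenize embryos cold, pellet at 10,000 × g, and spin the resuspended material twice through 1 M sucrose at 5,000 × g, allowing 8 minutes per spin at 4°C. To raise e, she should inject about twice her genomic RNP dose, separately from the plasmid.

These conditions rest on limited zebrafish work and are untested in medaka. Higher editing in the pellet than in the first supernatant would confirm enrichment.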